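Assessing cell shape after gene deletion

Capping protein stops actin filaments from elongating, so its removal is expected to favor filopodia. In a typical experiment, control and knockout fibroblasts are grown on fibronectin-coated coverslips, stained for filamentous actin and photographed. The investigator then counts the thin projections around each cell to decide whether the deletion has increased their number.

Vary substrate adhesiveness before drawing that conclusion. Fibronectin can hide the increase, because knockout fibroblasts respond to it with excess stress fibers and focal adhesions, whereas the same cells form numerous filopodia on less adhesive surfaces. Membrane tension is a proposed but untested explanation.

Grow controls and at least two knockout clones on bare glass, poly-L-lysine and fibronectin under otherwise identical conditions. Subtract the control count from the knockout count on each, and compare these differences. A negative finding on fibronectin applies only to fibronectin, so always name the substrate.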